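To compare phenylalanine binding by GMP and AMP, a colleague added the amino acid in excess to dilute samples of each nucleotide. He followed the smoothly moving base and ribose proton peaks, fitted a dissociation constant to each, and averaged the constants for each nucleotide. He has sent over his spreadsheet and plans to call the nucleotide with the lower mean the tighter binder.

Those means could be misleading, because one small or nearly linear shift can yield an extreme Kd that decides the comparison. He should keep his separate fits as diagnostics. If the large, saturating shifts agree, he should fit each nucleotide's curves simultaneously with a common Kd and individual baselines and amplitudes, showing the per-proton values alongside. If they conflict, each needs separate reporting. His conclusion must then hold with every proton omitted in turn. Since pooling is unvalidated for amino acid–nucleotide pairs, an important claim also needs another experimental method.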